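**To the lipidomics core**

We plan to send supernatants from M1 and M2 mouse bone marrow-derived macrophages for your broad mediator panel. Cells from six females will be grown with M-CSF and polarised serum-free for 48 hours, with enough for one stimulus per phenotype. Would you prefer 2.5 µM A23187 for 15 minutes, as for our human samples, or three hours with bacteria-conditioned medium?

**Reply**

Your first option earned its reputation in different cells. Success with a vigorous responder can conceal a method's blindness to quieter ones, whose real signals sink beneath the detection limit. People counting tumour cells in blood face this when a stain validated on brightly staining cells misses most of those carrying little of the marker.

Your human samples are the bright cells here. The mouse profiles could come back sparse, and a product just detectable in one phenotype might look exclusive to it.

Short ionophore exposure can be a poor trigger in polarised marrow macrophages. We suggest ready-made, sterile-filtered *Staphylococcus aureus*-conditioned medium, which can give substantially more COX and 5-, 12- and 15-LOX products, although the longer incubation may contribute. Add 15 µL to 1.5 mL PBS with 1 mM calcium chloride, incubate for 3 hours at 37 °C, and collect into 3 mL ice-cold methanol with deuterated standards. Results elsewhere are mixed, so check viability and send 1% uninoculated broth controls for both phenotypes, plus a cell-free blank, to confirm induction.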